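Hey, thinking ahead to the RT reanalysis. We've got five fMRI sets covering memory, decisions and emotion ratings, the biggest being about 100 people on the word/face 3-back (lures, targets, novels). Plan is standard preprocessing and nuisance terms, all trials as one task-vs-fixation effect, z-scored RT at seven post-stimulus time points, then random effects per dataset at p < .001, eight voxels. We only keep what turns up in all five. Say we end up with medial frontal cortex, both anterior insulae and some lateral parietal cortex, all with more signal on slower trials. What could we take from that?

Each processing step does something besides its intended job. Z-scoring removes differences in scale between people, and smoothing blurs boundaries, but neither creates a positive slope. The eight-voxel threshold is lenient alone, yet chance overlap across five datasets is negligible.

Pooling trials does more, because it lets RT inherit differences between lures, targets, words, faces and errors. Errors and lures tend to be slow and recruit medial frontal cortex and insula, so they could inflate the 3-back effect. To explain the whole map, though, such categories would have to dominate in every dataset, including emotion ratings, which have no lures or straightforward errors. Since much RT variation usually lies within conditions, some shrinkage is likelier than disappearance. Refitting correct trials with condition regressors would measure it.

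Treating trials as equal-length events also assigns longer processing to the RT term. Because BOLD accumulates over time, the same activity sustained for longer gives a larger response.

The result would support a task-general association in which these regions show more signal on slower trials. Time on task is the simplest explanation, although effort or momentary difficulty could contribute. It would not establish that these regions cause slowing or specifically signal conflict.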